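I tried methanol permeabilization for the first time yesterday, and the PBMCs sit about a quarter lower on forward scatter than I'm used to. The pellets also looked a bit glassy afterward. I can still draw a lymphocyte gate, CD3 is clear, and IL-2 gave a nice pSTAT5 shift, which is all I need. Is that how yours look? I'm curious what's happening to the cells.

Yes, that's how PBMCs normally look after methanol. Lower forward scatter and glassy pellets are both expected, and with a usable lymphocyte gate, clear CD3 and a good pSTAT5 shift, there's nothing to fix.

Methanol dissolves membrane lipids, draws out water and precipitates proteins within the framework that the formaldehyde has crosslinked. The cells shrink somewhat, and once they're back in buffer, liquid passes freely into them. Forward scatter depends on the refractive index difference between a cell and its surroundings as well as on size, so a drop of a quarter doesn't mean they're a quarter smaller. The same change in light scattering probably explains the translucent pellet.

The main practical catch is that those pellets are easy to lose. Spin at about 600 to 800 g for five minutes after methanol, and leave a little liquid behind when you aspirate. You can raise the forward scatter voltage to put the cells where you like them, check that the threshold isn't clipping the smallest lymphocytes, and save those settings for methanol runs.

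If you add markers later, test each clone first, because some epitopes don't survive. Keep PE, APC and their tandems for staining after the methanol has been washed out, since it damages protein fluorophores.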